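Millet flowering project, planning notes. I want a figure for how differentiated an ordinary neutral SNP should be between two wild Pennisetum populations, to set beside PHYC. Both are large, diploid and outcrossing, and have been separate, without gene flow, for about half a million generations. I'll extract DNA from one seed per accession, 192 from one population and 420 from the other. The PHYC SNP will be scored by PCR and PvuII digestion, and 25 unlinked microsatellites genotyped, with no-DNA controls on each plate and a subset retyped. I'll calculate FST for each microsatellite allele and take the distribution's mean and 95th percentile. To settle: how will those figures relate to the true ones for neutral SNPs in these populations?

A microsatellite genotype reports fragment length, so alleles can match without sharing ancestry. The PvuII assay reports a restriction site whose variation probably arose once. Both markers experience the same drift, but they are comparable only if mutation has been negligible since separation.

At a rough microsatellite mutation rate of 0.0001 per generation, each lineage has undergone about 50 mutations in half a million generations, against roughly 0.005 at a single nucleotide. Microsatellites therefore keep regenerating diversity within populations and revisiting the same lengths, while SNPs drift towards fixation. Scoring each allele separately does not help, because mutation still holds individual alleles at low frequencies.

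For illustration, with effective sizes of 100,000, ancestral SNPs would have an FST of roughly 0.9, whereas microsatellite heterozygosity near 0.9 would limit theirs to about 0.1. With sizes of a million, the rough figures would be 0.2 and a few hundredths at most. Null alleles could inflate the microsatellite values somewhat, but are unlikely to close such a gap. Even with no selection at all, PHYC could easily exceed the microsatellite threshold.

The calculated mean and 95th percentile will therefore very probably both underestimate the true neutral SNP values, plausibly severalfold, making PHYC look falsely exceptional. The baseline should instead come from hundreds or thousands of putatively neutral SNPs in the same samples, matched to PHYC for overall allele frequency and method of discovery.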